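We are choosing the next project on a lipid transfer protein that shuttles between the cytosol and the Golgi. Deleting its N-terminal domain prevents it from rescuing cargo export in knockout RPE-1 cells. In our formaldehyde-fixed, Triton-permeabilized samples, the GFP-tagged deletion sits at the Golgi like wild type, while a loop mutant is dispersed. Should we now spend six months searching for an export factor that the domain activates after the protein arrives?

Measure the Golgi's share of total fluorescence in live cells before starting that search, because poor recruitment could explain the failed rescue.

To see why, let B be Golgi-bound protein and C be cytosolic protein. The live share is B/(B + C). If processing retains fractions b and c of those pools, then:

Fixed share = bB/(bB + cC).

As soluble protein washes out, c approaches zero and the share approaches 100%, even for a small B. A mutant that has lost most of its targeting can therefore look normal. If processing strips bound protein instead, b falls and real targeting disappears. Both fractions can differ between constructs, so the dispersed loop mutant validates nothing. Imaging live removes both unknowns.

1. Express each construct at comparable, near-endogenous levels. Include free GFP to estimate cytosol overlapping the Golgi.
2. Apply 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, wash, and chase for 30 minutes.
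3. Take live confocal images at 37°C, recording dim cytosol without saturating the Golgi.
4. Mask the Golgi from the marker alone, starting at the image mean plus five standard deviations. Outline cells using the GFP channel's mean. Inspect, adjust, and keep one rule throughout.
5. Subtract background and calculate 100 × summed GFP inside the mask / summed whole-cell GFP.
6. Score 20–30 cells per construct across independent transfections, and compare with wild type, whose share may itself be small.

A share near wild type supports looking for a later function. A share near free GFP makes recruitment the better project, though it does not prove zero binding. A crude membrane pellet cannot decide this, since poorly targeted protein can still sediment.

Evidence on these artifacts is limited and mixed, so check your own constructs both live and after processing.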